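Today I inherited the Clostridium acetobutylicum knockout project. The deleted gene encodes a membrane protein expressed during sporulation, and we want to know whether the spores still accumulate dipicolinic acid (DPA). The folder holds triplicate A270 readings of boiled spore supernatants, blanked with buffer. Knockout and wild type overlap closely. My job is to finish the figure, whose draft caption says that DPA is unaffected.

Each of these numbers comes from everything in the supernatant that absorbs at 270 nm, including DPA, proteins and nucleotides. The knockout could have plenty of background and hardly any DPA, yet reach the wild-type total. Tight triplicates would just repeat that bias. This can happen in C. difficile mutants, though I don't know whether it happens in our species.

What I need most is an unboiled partner for each preparation. I'll take three independent spore crops per strain and make paired 1 ml aliquots of roughly 2 × 10^7 spores. One boils for an hour while its partner sits at 37°C. After spinning, I'll plot both raw absorbances and boiled minus unboiled.

A high start with little rise would make me suspect interference, but leaked DPA could look identical. To distinguish them, I'll assay both supernatants with terbium, exciting at 270 nm and reading at 545 nm against standards in the same buffer. I'll also spike the extracts to make sure a low signal is believable. Until then, the caption will say that DPA content is unresolved.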